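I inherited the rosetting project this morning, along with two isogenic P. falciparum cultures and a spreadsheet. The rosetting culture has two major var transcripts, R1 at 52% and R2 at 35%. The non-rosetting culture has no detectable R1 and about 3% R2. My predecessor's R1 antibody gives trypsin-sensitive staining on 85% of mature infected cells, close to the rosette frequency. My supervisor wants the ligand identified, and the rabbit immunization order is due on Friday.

R1 looks convincing, but nothing here tests what it does. If these cells carry two PfEMP1s, selection would enrich both, and a passenger would stain just this well. A little R2 in the control culture does not rule R2 out.

So Friday's order must cover both. I will make each NTS-DBLα, with each adjacent CIDR as a separate comparator and immunogen. I will test erythrocyte binding by flow cytometry after an hour on ice at 100 µg/ml, including known positive and negative domains. Then I will compare rosette disruption by each NTS-DBLα IgG at 0.1–100 µg/ml for an hour at 37°C, against irrelevant IgG.

I also need to stain both cultures with every antibody. If R2 stains 80%, at least 65% of cells react with both. Co-display has been described in very few lines, so I would check it with the CIDR antibodies, cross-adsorption and two-color staining.

The ligand is whichever variant stains, binds and is blocked. If R1 fails both functional tests, it is probably a passenger.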